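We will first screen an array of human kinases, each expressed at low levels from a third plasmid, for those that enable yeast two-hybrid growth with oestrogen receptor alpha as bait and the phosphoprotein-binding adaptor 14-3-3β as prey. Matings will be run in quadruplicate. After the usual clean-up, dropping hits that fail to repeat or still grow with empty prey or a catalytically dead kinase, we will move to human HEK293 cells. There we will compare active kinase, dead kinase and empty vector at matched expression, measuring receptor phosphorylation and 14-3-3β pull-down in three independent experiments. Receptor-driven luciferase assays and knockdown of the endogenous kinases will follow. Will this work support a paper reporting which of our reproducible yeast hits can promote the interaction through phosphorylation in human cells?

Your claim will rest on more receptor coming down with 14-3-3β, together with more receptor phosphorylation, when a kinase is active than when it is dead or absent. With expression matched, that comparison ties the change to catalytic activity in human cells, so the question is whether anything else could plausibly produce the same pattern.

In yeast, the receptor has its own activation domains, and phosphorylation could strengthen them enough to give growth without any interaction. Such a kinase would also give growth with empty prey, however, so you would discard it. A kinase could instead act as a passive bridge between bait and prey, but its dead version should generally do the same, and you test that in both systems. The two tests are not equivalent, though, and the cruder one decides what reaches the better one. Yeast growth asks whether there is enough interaction to sustain a colony, whereas the pull-down measures how much binding changes. If a kinase both bridges the partners and phosphorylates the receptor, the bridge alone may sustain growth and conceal the catalytic contribution. In human cells, with different concentrations and competing partners, that contribution could be the one that matters. Your clean-up would remove such a kinase along with the purely passive bridges, even though it is exactly what you want to report.

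I would therefore change that step before expecting the work to support your paper. Keep all hits that repeat and require the prey, and let the human-cell comparison of active kinase, dead kinase and empty vector classify them by phosphorylation and binding. Describe the positives without claiming direct modification of the receptor. I am sure that dead-mutant growth cannot exclude a catalytic role, but only those measurements will show whether it concealed one here.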